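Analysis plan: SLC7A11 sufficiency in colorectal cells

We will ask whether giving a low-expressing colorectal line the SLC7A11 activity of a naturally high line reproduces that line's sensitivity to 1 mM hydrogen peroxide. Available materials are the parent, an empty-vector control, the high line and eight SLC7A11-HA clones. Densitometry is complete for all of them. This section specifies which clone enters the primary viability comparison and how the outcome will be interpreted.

Choosing the clone with an equal band could wrongly suggest that high SLC7A11 activity protects these cells. That clone may reach only moderate uptake, which can improve peroxide survival, whereas high uptake can worsen it. Transgenic SLC7A11 tends to yield less transport per unit of protein, probably owing to competition for its surface-delivery partner, SLC3A2.

Eligibility will therefore depend on [14C]cystine uptake, measured concurrently in all lines before any stress, within the linear range and with erastin controls. We will calculate:

Fold uptake = [(counts − background)/cell number] ÷ the same quantity in the parent.

The clone matching the high line will be designated before viability is examined. We expect its band to exceed the reference, and this will not justify exclusion. If none reaches the target, we will derive stronger expressers before judging sufficiency. Comparable peroxide death at matched uptake will support the hypothesis.

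Evidence for the protein–uptake gap is confined to a few tagged lines, so we will assume no conversion factor. We will report protein-normalised uptake against normalised band intensity to estimate it in our cells.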